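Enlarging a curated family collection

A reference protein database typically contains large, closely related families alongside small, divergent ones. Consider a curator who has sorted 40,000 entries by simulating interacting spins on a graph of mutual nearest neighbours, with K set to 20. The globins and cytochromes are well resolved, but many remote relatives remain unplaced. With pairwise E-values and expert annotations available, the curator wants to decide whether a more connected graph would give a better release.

The decision depends on where new errors arise. Rerunning superparamagnetic clustering at a much larger K changes the connections of the globins as well as those of the unplaced entries. Previously clustered proteins can then produce most of the extra errors, although the newcomers are largely correct. An overall score conceals this, so the change should be partitioned:

Error change = change among shared entries + errors among gained entries − former errors among lost entries.

The proportions are not well established and should be measured for each collection.

The damage is avoided by fixing assignments before adding neighbours. The curator begins at K=2 and identifies, across all temperatures, clusters that melt without yielding two or more subclusters of at least three members. Each is frozen and reduced to the member with the lowest summed distance to its companions. These representatives and all unplaced entries are clustered at K=6, and the cycle continues at 20, 64 and all neighbours. Representatives are scored by their first assignment.

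The likely gain in coverage is several percent. Since early errors persist, every stage should be compared with fixed-K runs, and the process ended when additions become too inaccurate.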